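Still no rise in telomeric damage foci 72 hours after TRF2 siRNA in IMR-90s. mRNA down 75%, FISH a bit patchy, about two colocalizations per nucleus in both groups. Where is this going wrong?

My best bet is that enough TRF2 protein remains to protect the telomeres. A little goes a long way, so a 75% mRNA drop can leave them capped. I'd consider these causes in order:

1. Depletion is insufficient. Blot for TRF2 and costain it with a telomere marker, since telomeres may retain it even when the band is faint. Compare telomeric intensity with nontargeting controls. If it remains, transfect again at 48 to 72 hours and score on day five or six, ideally also trying a second siRNA.

2. Patchy FISH is hiding foci. Postfix after antibody staining, dehydrate through ethanol, and denature with PNA probe in 70% formamide at 80°C for three to five minutes. You should see dozens of telomeres per nucleus in z-stacks. Otherwise, try TRF1 staining.

3. Background is masking a small rise. Two colocalizations is somewhat high for young IMR-90s, so use early passage, dividing cells. Rotate one channel by 90 degrees within each nucleus to estimate chance overlap.

The quickest way to separate these is to run the TRF2 checks alongside staining of a positive control, such as cells expressing dominant-negative TRF2 lacking the basic and Myb domains. If that control shows no rise, fix detection first. Score the percentage of nuclei with at least five telomeric 53BP1 foci, since averages can hide a responding minority.

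If detection works but repeated siRNA doesn't, move to lentiviral shRNA, CRISPR or the dominant negative itself, and check again that TRF2 has left the telomeres.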